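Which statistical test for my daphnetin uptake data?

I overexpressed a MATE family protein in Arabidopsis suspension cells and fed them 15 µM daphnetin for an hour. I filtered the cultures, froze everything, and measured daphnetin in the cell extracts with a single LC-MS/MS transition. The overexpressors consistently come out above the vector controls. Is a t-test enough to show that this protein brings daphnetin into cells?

Measure daphnetin together with its conjugates, in the medium as well as the cells, before running any test. Your transition sees only the parent, while plant cells can rapidly store most of a coumarin as glycosides. An exporter can cut that store sharply and still raise the free compound, so a significant increase could point the wrong way.

Run full scans of fed and unfed controls, looking for gains of 162.053 Da per hexose and allowing for isomers. Extract the cells in acidified methanol and quantify all forms in both fractions, calibrating the glycosides with a glycoside standard.

Express everything as moles per culture. With C as the cell total and M as the medium total, make sure (C + M)/amount fed is similar between genotypes. Then do your statistics on C/(C + M). Import predicts a higher fraction and less in the medium, whereas export predicts a lower fraction and more in the medium.

How often the parent misleads is unknown. If your scans show negligible metabolism, daphnetin alone in both fractions is enough.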